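A fluorescence screen is meant to identify mouse tumour cells that a therapeutic virus can enter. But infection can stall before any glow develops, so useful cells are discarded although an early viral protein shows that entry occurred. Any test that waits for a later event undercounts the earlier one.

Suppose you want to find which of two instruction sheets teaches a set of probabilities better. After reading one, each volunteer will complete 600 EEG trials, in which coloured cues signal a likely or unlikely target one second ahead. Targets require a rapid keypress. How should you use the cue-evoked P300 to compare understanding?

Here too, a further step may separate the state from its signal.

| Role | Cells | Volunteers |
|---|---|---|
| Wanted | Entry | Understanding |
| Further step | Infection proceeds | Probably, preparing on that trial |
| Signal | Glow | Larger P300 |
| Mistake | Useful line dropped | Clear but caution-inducing sheet rejected |

The P300 enhancement can follow use of a cue even when knowledge is constant. Reports conflict, so check within each group:

- Match each person's high- and low-probability trials on response time, within 5, 10 and 15 ms.
- Contrast the fastest and slowest thirds of high-probability trials.

An effect surviving every tolerance supports cue sensitivity beyond speed. If it vanishes, and the speed contrast resembles the unmatched difference, rank the sheets with a forced-choice test.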